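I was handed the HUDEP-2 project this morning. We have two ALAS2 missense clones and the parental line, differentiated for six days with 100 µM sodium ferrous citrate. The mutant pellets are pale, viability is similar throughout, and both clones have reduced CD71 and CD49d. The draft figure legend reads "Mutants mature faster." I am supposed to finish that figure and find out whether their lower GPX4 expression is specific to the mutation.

My first instinct was to distrust CD71 and let CD49d settle it. That was wrong, because disturbed heme and iron metabolism may pull both down even in immature cells. The evidence is slim and the mechanism unproven, so I need to see our own cells.

Blinded May-Grünwald-Giemsa cytospins come first. I will tally stages from proerythroblast to orthochromatic, relying on nuclear condensation and diameter because the cytoplasm lacks heme. That tally decides the legend. "Faster" goes regardless, as we have no time course.

I will then restage after differentiation with 1 mM 5-aminolevulinic acid. Recovery of heme and late forms, with fewer ring sideroblasts, would tie a lag to heme deficiency. Iron needs a labile iron probe and Prussian blue, with and without ferrous citrate. A ring means at least five granules around at least one-third of the nucleus.

For GPX4, matching flow gates could mean comparing different stages. I will instead collect parental cells around day 4.5 and verify that they look no more mature than day 6 mutants. If the deficit persists, delay alone is unlikely to explain it.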